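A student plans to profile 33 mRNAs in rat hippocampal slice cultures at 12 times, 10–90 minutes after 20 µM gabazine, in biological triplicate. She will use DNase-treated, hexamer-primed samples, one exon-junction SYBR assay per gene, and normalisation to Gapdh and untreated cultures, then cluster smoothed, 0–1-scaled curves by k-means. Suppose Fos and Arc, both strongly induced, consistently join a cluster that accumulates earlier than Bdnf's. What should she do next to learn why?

I first wonder whether the clusters could come from the measurement. Scaling from 0 to 1 can turn a flat, noisy trace into a convincing shape, but Fos and Arc are strongly induced and group consistently. Noise would have to shift their curves by several sampling intervals in the same direction, which seems unlikely.

Primer position could matter more. Polymerase moves at roughly 2–4 kb per minute, so assays at opposite ends of a long gene can disagree if they detect nascent RNA. Here, though, all the assays detect spliced RNA, and hexamers limit 3′ bias. Bdnf has several promoters, so its junction may represent only one isoform, which she should identify. Still, I would expect its activity-induced forms to lag behind Fos and Arc, so I accept the order.

What the curves cannot tell me is the cause, because accumulation reflects synthesis, processing and decay. Bdnf might start later, or it might start equally early and take longer to finish, since tens of kilobases need roughly 10–25 minutes, against a minute or two for Fos and Arc. A stable message also approaches its plateau more slowly than a short-lived one, even with identical transcription.

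I would therefore next measure unspliced pre-mRNA in the samples she already has, which DNase treatment and hexamer priming make suitable. She should use intron–exon assays for all three genes, with no-reverse-transcriptase controls, placing Bdnf assays both just downstream of the relevant promoter and near the last exon. A late rise at the proximal site would indicate later activation. An early proximal rise with a late distal one would indicate elongation time. Prompt pre-mRNA at both sites with slow mRNA accumulation would point to processing or stability, which a 4-thiouridine labelling experiment could then separate.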